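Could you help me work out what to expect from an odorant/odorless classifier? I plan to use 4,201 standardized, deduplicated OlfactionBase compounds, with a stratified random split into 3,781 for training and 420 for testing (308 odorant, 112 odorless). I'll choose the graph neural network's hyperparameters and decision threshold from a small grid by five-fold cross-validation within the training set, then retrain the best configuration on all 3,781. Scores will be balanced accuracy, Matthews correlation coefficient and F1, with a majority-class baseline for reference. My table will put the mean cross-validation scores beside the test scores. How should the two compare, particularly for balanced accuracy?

The two sets of scores should be close. A stratified random split gives training and test compounds from the same population with the same class balance, and the test set plays no part in tuning. Choosing the configuration and threshold by cross-validation makes its mean slightly optimistic, though a small grid and 3,781 compounds limit that effect. Retraining uses 25% more data than each fold's model saw, which pushes slightly the other way.

What could upset the agreement is drawing an unusually easy or hard test set, and we can estimate how much that matters. Suppose sensitivity is 0.90 and specificity is 0.85. Their standard errors would be roughly 0.017 on 308 odorants and 0.034 on 112 odorless compounds. Balanced accuracy averages the two, giving a standard error of about 0.019. The cross-validation mean draws on nine times as many compounds and adds little further sampling noise. The luck of the split should therefore typically produce a gap of one or two percentage points, and seldom more than four. A much larger gap would need something like whole chemical families being concentrated in the test set, which assigning molecules individually at random makes unlikely. This much variation could reorder two nearly tied models, but it will not change your picture of how well this one works.

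The Matthews coefficient will fluctuate roughly twice as much in absolute terms, while F1 for the odorant class should be steadier. For reference, always predicting odorant gives a balanced accuracy of 0.50, a Matthews coefficient conventionally set to zero, and an F1 of about 0.85.

The straightforward expectation holds. Test balanced accuracy should usually land within about two or three points of the cross-validation mean, on either side, and both are fair estimates for compounds like those in your dataset.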